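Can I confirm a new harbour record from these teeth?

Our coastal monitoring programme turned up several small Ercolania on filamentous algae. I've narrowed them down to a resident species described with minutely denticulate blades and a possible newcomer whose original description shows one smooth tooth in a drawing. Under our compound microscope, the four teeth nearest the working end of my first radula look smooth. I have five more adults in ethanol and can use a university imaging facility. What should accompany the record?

A record submitted now could announce a newcomer that is really your resident species. Your microscope may not resolve fine denticles, and four adjacent teeth may not represent the rest. In Elysia, another sacoglossan, one radula can hold both edge types, with denticles on an old tooth although the active one is smooth. For the same reason, that single drawing leaves the newcomer's smoothness unconfirmed.

Start by mounting each radula on its side for SEM, with the edges of both limbs showing. Make an overview and label the teeth by counting away from the active tooth in both directions.

Next comes the essential part. Take close-ups along the complete edge of every accessible, fully formed tooth, through the ascending limb, the active tooth and all of the descending limb. Do not stop after a run of matching teeth or skip old ones as worn.

List each tooth's position and damage, and call it denticulate, smooth or unscorable. A smooth call requires tilting the stage first. Anything concealed, fouled or broken is unscorable. Then report denticulate teeth over scorable teeth, separately for each limb and slug.

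Clear denticles anywhere mean that slug produces them. If you find both states, write "smooth or finely denticulate within one radula" and supply pictures of each with positions. Write "smooth" only if both limbs lack denticles, adding your coverage and resolution.

The evidence for mixed radulae is slim and may not extend to Ercolania, so examine your other adults too. Wear is supported if unused teeth are consistently denticulate and used ones smooth. It cannot account for smooth, fully formed unused teeth, and a scattered pattern should be reported without assigning a cause.

Finally, if edges vary within individuals, they cannot settle the identification alone. Support the record with tooth tip shape, pericardium, dorsal sinuses where applicable, reproductive anatomy and DNA.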